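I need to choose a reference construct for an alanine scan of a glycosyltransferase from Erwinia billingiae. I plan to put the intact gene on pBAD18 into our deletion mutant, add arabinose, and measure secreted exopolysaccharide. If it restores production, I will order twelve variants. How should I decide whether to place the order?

Give equal weight to glucose-free cultures with no arabinose and with 0.2% (w/v), comparing each with the empty-vector mutant. With Erwinia amylovora EAMY_2231, uninduced pBAD18 restores secretion, probably through leakage, while induction leaves mutant levels. Your gene may differ, but testing only induced cells risks discarding a good reference.

If induced rescue is weak, compare induced wild type carrying the gene or empty vector. Reduced growth or polysaccharide per cell density means that weak rescue cannot disqualify your construct. Order the variants once either condition rescues reproducibly, and assay them in that condition.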